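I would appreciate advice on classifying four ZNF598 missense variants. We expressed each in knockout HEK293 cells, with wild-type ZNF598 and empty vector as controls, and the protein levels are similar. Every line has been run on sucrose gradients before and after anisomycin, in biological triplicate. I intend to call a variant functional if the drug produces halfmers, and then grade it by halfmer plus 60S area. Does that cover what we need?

That rule could label a completely dead variant functional, because anisomycin generates halfmers in human cells with no ZNF598 at all. Your empty-vector traces let you see this directly. Tabulate the halfmers, but leave them out of the grading.

A working variant should restore the stress-induced loss of polysomes together with the gain in both 60S and 80S. Build the analysis around that pattern.

First, convert those three areas to fractions of all ribosomal signal, handling shoulders identically everywhere. Next, find each line's Δ by subtracting its pre-drug fraction from its post-drug fraction. Then calculate rescue for each readout as 100 × (Δvariant − Δempty)/(Δwild-type − Δempty). Do not assume that Δempty is zero. Finally, average the readouts for which wild type and empty vector lie clearly further apart than the replicate variation. Estimate uncertainty between cultures, since the three readouts describe one event.

Using this score for rescue extends limited evidence from deletion in neuroblastoma cells. Make sure wild-type rescue moves all three as expected, and investigate any variant that alters the unstressed profile.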